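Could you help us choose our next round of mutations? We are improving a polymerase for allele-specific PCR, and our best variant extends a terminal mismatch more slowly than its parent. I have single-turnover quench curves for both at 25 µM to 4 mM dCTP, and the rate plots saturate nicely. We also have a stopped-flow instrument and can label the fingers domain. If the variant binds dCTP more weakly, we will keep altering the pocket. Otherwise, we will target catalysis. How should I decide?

The usual approach is to call each hyperbola's midpoint Kd and compare them, reasoning that slow chemistry lets binding equilibrate. However, a midpoint can lie roughly four to thirteen times above the net Kd even then. A second nucleotide may bind weakly and accelerate incorporation, so a mutation affecting that process could look like a change in the pocket.

Do the following for both enzymes, giving priority to the independent binding measurement.

1. Confirm that labelling preserves activity and fidelity, and that dCTP produces a usable signal.

2. Prepare the mismatch with a dideoxy primer, with DNA in excess over enzyme. Avoid relying on nonhydrolyzable nucleotides, which can be poor mimics.

3. Titrate dCTP at equilibrium, beginning well below your midpoint. Correct for dilution and inner-filter absorption, and fit the net Kd.

4. Record stopped-flow traces from tens of micromolar to several millimolar at fixed free magnesium. Fit kobs = kclose[dCTP]/(Kground + [dCTP]) + kopen, where Kground describes binding before closure.

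5. Measure release by trapping free dCTP with excess unlabelled enzyme on extendable DNA. The rate should match kopen, and Kground/(1 + kclose/kopen) should match your titration.

6. Repeat the stopped-flow series with the normal primer, following it to completion, and collect matching quench data. The missing hydroxyl could explain part of any discrepancy.

7. Fit all raw traces together by numerical integration, sharing constants between primers only where justified. Extra equilibrated conformations cannot explain a remaining gap, so try a nucleotide-activated branch if one persists. Inspect the confidence contours.

8. Calculate that branch's share of product at your PCR nucleotide concentration. It may matter mainly at millimolar levels.

Report Kground, net Kd and midpoint separately for each primer as applicable. Keep altering the pocket if the variant's normal-primer net Kd is higher. The second site is only an inference from one polymerase and mismatch, so let your own fits decide whether you need it.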